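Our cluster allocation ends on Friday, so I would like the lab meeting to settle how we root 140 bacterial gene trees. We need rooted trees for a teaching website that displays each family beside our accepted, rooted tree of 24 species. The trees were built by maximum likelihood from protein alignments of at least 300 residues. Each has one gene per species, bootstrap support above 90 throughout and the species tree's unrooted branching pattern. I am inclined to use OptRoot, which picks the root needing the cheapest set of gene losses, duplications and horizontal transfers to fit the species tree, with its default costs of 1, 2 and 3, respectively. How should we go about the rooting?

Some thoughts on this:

With one gene per species and the same unrooted branching pattern, how much is left for OptRoot to decide? An unrooted tree of 24 species has 45 branches, so each family has 45 candidate roots. One of those branches splits the species exactly as the accepted root does. Rooting there makes the two trees identical, requiring no losses, duplications or transfers, for a cost of zero. Rooting anywhere else creates at least one clade absent from the species tree, which takes at least one event to explain.

Could the default costs tilt the outcome, then? They matter when competing explanations trade one kind of event against another. Here the contest is between no events and some events, and zero wins under any positive costs. Changing the weights would return the same 140 roots.

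What about the genes evolving at different rates from whatever sequences produced the species tree? Unequal rates can mislead midpoint rooting, which depends on branch lengths, but this reconciliation uses branching order. Rates could also distort the branching order itself, yet these trees have strong support throughout and all agree with the accepted pattern, so I see no sign of that.

Does it matter that the species tree has an independently accepted root while the gene trees merely inherit it? A transfer near the base could move a gene's true root without altering its unrooted pattern, and the method would miss it. That would matter if these trees were offered as independent evidence for the species root. For a teaching display of fully congruent families, however, ordinary vertical descent is the simplest reading and a sensible one to show.

I would go ahead with OptRoot at its default costs. I am confident that every family will root on the branch matching the species root, at zero cost, and scoring 140 such small trees should finish well before Friday.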